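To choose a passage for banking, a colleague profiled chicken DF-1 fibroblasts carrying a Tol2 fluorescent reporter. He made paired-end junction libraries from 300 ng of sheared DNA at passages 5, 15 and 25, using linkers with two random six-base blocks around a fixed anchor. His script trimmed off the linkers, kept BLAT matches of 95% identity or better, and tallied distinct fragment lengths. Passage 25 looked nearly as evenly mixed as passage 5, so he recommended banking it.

The libraries are suitable, but this analysis could make a culture look even after one clone has overrun it.

The larger risk is the identity filter. Reads from one insertion all contain the same neighbouring DNA. If DF-1 differs from the chicken reference there, they can be rejected as a group, and the lost clone's share is redistributed among the survivors. Length counting then flattens what remains, because an abundant clone keeps producing lengths that have already been seen. Statistical correction can leave much of that shortfall.

He should return to the untrimmed files and extract the random blocks as unique molecular identifiers (UMIs), discarding reads with a mismatched anchor. Next he should align the pairs with BWA-MEM without any whole-read identity threshold. An accepted read needs an exact match over the first three genomic bases and at least 60 aligned bases. In repeats it also needs high mapping quality, with the threshold set from controls. Ambiguous placements should be listed apart, since grouping them can manufacture a large false site.

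He should then combine positions within about seven bases and confirm that widening the window barely changes the site count. Each site's abundance is its number of distinct UMIs divided by the total of those numbers across sites. Read and fragment fractions should sit beside it. If UMIs and reads agree on a large site while fragments run much lower, saturation is likely. For sites around 1–10%, fragments may do just as well or better.

These failures are documented in only one cell line, so he needs his own controls. Single-cell clones with independently measured copy number k should each yield k major sites at roughly 1/k. He should also mix a single-copy clone into polyclonal DNA over 0–100%, including 50% and 75%. After choosing settings by mean squared error and checking every clone for dropout, he can rerun all three passages identically and decide which to bank.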